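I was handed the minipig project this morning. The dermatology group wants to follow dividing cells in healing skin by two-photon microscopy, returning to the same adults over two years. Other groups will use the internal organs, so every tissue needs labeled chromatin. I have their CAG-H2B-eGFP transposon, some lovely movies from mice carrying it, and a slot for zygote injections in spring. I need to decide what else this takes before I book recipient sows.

These pigs must reach adulthood with CAG driving a histone fusion. That combination can bring severe neurodegeneration at three to five months, so healthy mice or piglets cannot reassure me. Overexpression is the probable, though unproven, reason. I'll instead knock promoterless H2B-eGFP, behind an internal ribosome entry site, into the ACTB 3′ untranslated region, leaving actin intact, and clone from heterozygous fibroblasts. That should give healthy breeders at half the brightness, plenty for ordinary imaging. I'll check the signal at depth and follow gait well beyond five months in both generations.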